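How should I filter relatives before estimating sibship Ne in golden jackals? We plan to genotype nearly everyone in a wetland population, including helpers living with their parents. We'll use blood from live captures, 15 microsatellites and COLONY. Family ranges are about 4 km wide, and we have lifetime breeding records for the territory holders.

Allelic dropout is the usual worry in carnivore surveys, but fresh blood makes it a minor one. I'd think harder about how far your filter reaches. Once a cleaning rule extends beyond the cluster it was meant to thin, it starts reshaping the population you wanted to describe.

Your clusters are families. On paper, deleting kin over a larger area raises Ne. In near-completely sampled wolves, however, going from 10 to 25 km can cut it by over a third, for unknown reasons. That rests on a single population, so treat it as a warning that your jackals could come out falsely low.

Thin first-degree pairs within about 4 km, then rerun at, say, 2 and 8 km. If Ne falls, try random subsamples of matching size to see whether sample loss could explain it. Wolf workers can check against pack number, but you should calculate demographic Ne from your breeding records and prefer the distance that agrees with it.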